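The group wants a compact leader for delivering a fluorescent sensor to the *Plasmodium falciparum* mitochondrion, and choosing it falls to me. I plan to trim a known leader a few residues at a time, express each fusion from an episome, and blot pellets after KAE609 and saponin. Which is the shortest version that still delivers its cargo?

Each band will come from imported sensor, sensor stuck to membranes, and any cytosolic sensor that failed to wash out. That last contribution could make a useless leader look adequate. In this parasite, 100 nM KAE609 can eliminate aldolase yet release only part of a cytosolic enzyme, even with episomal expression. At 1 µM that enzyme is gone and mitochondrial signal is still strong.

My sensor is a different protein, so I will test a leaderless version for complete release and the full-length fusion for retention. These controls and all truncations will get 2 h at 0, 100 nM and 1 µM, then 0.05% saponin and two PBS washes. I will work with synchronized 30–34 h trophozoites, medium with normal sodium, and a saponin batch proven to give drug-dependent leakage. EXP2 will track pellet recovery. If treated pellets keep aldolase, smears and a saponin check come before more KAE609.

Provided the controls separate, I will choose the shortest leader that matches full-length retention at 1 µM and colocalizes with a mitochondrial marker.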